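Anyone running a cell fusion assay would assume that two receptors should be compared on one schedule. Yet a truncated receptor, completed by a soluble peptide, can fall far short of its capacity unless it gets a long preincubation with that peptide at its own holding temperature. It probably assembles more slowly than the intact form.

The general point is that a condition tailored to one candidate handicaps another, and does so again in every repeat.

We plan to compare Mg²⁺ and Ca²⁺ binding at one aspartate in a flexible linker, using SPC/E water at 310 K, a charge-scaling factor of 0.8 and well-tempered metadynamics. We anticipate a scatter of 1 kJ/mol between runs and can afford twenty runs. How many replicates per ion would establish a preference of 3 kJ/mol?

Match the parts before doing any statistics.

- The common schedule is the factor of 0.8.
- The intact receptor is Mg²⁺, which that factor describes acceptably.
- The truncated receptor is Ca²⁺, which it can underbind, probably because calcium retains more charge beside oxygen.

At one carboxylate, the resulting bias happens to be about 3 kJ/mol towards magnesium, as large as the effect sought. Replication could make a false preference significant, or confidently miss a real preference for calcium.

No number of replicates suffices until each ion has its own calibration. Spend the first runs on acetate, with 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling the partner alike in neutral boxes. Whereas the fusion assay seeks maximal rescue, your target is the experimental standard binding free energy. Then divide the remaining runs between the ions, and test the linker's selectivity against acetate's rather than against zero.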